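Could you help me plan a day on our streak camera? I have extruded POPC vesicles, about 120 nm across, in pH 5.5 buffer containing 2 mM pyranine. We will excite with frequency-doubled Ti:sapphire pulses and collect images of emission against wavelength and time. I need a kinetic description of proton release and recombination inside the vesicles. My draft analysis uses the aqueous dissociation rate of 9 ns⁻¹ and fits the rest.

Gel-filter the vesicles shortly before measuring, so that you can determine the trapped dye's own rate. Expect roughly 5 ns⁻¹, about half the value in your draft. In unfiltered material, outside dye dominates and will seem to confirm 9 ns⁻¹ on any instrument.

The lumen looks roomy, but its millimolar dye faces tens of millimolar inner-leaflet lipid. Even a weak membrane interaction could therefore affect much of this very hydrophilic dye. Proceed as follows.

1. Keep some unfiltered suspension, and prepare free dye at the same buffer composition and pH.
2. Excite near 400 nm and integrate each image over 440–470 nm to follow the protonated form. Your pH is suitable, since the trapped dye's pKa is about 7.1.
3. Record the instrument response at each sweep setting and include it when fitting the initial decay. Start k_PT at 5 ns⁻¹ (200 ps) and let it float between 2 and 12 ns⁻¹. Report an effective rate, since free and associated dye may both contribute.
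4. Analyze recombination separately on a longer sweep. Calculate p(t) ∝ I(t)exp(t/τ), with τ ≈ 5.5 ns. The late log-log slope is about −d/2, where d is the diffusion dimensionality, although buffer scavenging can distort it.
5. Compare the three samples. Only the filtered vesicles should be markedly slower. If they give 9 ns⁻¹, check for leakage or incomplete filtration first.

The starting value rests on limited evidence, and binding is inferred. Test it with anisotropy and by varying dye loading and salt, and remeasure whenever you change buffer or lipid.

If you later add protein, use dye-loaded, protein-free vesicles as the baseline. For questions about surface proton transfer, use a lipid-tethered probe, because trapped pyranine can miss changes there despite its slower decay.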